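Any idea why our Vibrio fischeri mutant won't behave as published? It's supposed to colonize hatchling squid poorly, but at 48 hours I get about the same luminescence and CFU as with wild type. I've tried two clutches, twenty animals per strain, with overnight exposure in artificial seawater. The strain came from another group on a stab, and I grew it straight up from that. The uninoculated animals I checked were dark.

I'd suspect the strain first, since you grew it unverified from a stab, and then the long exposure.

- The stab could be mixed, mislabelled or carrying suppressors. Streak it, check several colonies by PCR and any known plate phenotype, and freeze a verified clone. Check squid isolates too, as dark controls don't exclude wild-type carryover into the mutant bowls.
- Overnight exposure can hide an initiation defect. Match the paper's conditions, or try three hours at roughly 3,000 to 5,000 CFU/ml, then rinse. Plate the inoculum water.
- By 48 hours a delayed mutant may have caught up, so follow luminescence from 12 to 24 hours.

If it still looks normal, compete it 1:1 against its marked parent, and request fresh stocks of both from the original lab.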